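A pharmacologist would reasonably assume that starch infused as a plasma substitute can be measured against a standard from the same bag. But the enzyme assay I've been reading about registers only unmodified glucose, whose share falls even during infusion, probably because lightly modified starch leaves first. With a selective detector, altered composition masquerades as a smaller amount.

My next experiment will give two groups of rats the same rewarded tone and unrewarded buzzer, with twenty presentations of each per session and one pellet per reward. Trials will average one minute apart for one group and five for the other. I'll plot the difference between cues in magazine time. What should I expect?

I too would be holding the detector fixed while its target changes form, which invites a false shortfall. Waiting is my unmodified glucose. Frequent rewards are known to favour waiting, and sparse rewards repeated entries, so I expect time to understate the five-minute group's learning. That could hide a benefit of spacing or suggest a cost.

No single replacement will do, because even rats on one schedule differ in style and change with training. I'll report entries, time and latency subtracted from cue length. I'll also standardize each rat's pooled trials and fit its own first principal component, with approach scored upward. If the groups' discrimination differs in raw measures but not in that component, I'll favour response style as the explanation.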